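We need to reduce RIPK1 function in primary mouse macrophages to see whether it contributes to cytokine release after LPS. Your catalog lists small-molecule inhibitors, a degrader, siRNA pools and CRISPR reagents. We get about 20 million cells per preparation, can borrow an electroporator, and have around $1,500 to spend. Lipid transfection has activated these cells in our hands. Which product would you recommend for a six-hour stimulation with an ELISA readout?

I'd choose the inhibitor Nec-1s, which needs no transfection and should fit well within budget. Avoid original Nec-1, which also inhibits IDO.

1. Plate 50,000 to 100,000 cells per well in 96-well plates overnight.
2. Pretreat for 30 to 60 minutes with 1, 3 and 10 µM or matched DMSO.
3. Add 10 to 100 ng/mL LPS for six hours, then measure TNF, IL-6 and viability across three preparations.
4. Confirm that the drug blocks death induced by LPS plus 20 µM zVAD overnight.

A negative result is plausible with LPS alone and leaves RIPK1's scaffolding role untested. For that, add the degrader, checking mouse activity before buying and protein loss by blot. Cas9 RNP electroporation is the fallback, though it needs more optimization.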